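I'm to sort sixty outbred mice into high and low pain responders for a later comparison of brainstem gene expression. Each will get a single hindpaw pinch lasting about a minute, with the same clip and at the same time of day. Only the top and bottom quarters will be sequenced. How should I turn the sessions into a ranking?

A ranking needs a measure that keeps its direction all the way to the extremes. If animals change tactics as their reaction intensifies, and have only so much time, a score built on one tactic can fold back on itself and put the two extremes together.

Licking, the customary score, could do this. Mice responding strongly shake the paw and may lick less, probably for lack of opportunity. I don't know whether natural variation reaches that range. If it does, my bottom quarter would mix the least and most sensitive mice, blurring any expression difference.

So I'll time shaking as well as licking, at baseline, under the clip and for five minutes afterward. For a provisional ranking I can add shaking and licking seconds during the pinch, count overlap once, and divide by seconds observed. That index is unvalidated, so I'll inspect both components before assigning anyone. A mouse that barely licks under the clip, but shakes hard and keeps licking long after release, belongs with the high responders.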